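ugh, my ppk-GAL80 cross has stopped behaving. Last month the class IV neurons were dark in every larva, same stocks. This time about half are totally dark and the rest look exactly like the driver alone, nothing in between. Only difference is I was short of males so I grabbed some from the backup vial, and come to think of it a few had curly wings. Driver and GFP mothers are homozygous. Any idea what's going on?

Your backup males were almost certainly ppk-GAL80 over CyO. Half their offspring inherit the balancer instead of GAL80 and look like the driver alone, which explains the all-or-nothing split.

- Reset the cross with straight-winged males from the original vial. Curly can be subtle, especially in flies raised cool, so score carefully.
- To confirm, grow up bright and dark larvae separately at 25°C. The bright ones should emerge curly and the dark ones straight. If bright larvae give straight-winged adults, some fathers carried a chromosome lacking GAL80, so rederive the stock from tested single males.
- If homozygous males are scarce, rebalance over a fluorescent or Tubby-marked CyO, since Curly can't be scored in larvae.

This batch's dark larvae should be the right genotype, but repeat the cross if you're measuring suppression itself.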